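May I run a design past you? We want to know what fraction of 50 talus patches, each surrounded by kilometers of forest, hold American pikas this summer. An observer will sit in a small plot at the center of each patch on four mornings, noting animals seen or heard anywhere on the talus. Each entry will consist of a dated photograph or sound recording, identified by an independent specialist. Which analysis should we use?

The usual approach pools sightings and calls in a standard occupancy model, whose weakness is that it cannot allow for a detection being wrong. That matters when small plots are scored from unverified calls, scat and haypiles. In such pika surveys, adding true and false detection rates for each sign lowers the initial occupancy estimate by roughly a quarter, and you would report it both ways.

Your entries, however, are verified evidence of a living pika on the very unit you are asking about. The specialist confirms the species, and a dated photograph or recording cannot be left over from last year. A call from beyond the observer's plot counts as a true detection, because your question concerns the whole patch and no other patch is within earshot.

That leaves mornings when residents stay silent and hidden, which is what the standard model handles. Mark each morning as a detection if it yields a verified photograph or call, and as a nondetection otherwise. Fit the standard model to those histories and report the result as the proportion of patches occupied.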